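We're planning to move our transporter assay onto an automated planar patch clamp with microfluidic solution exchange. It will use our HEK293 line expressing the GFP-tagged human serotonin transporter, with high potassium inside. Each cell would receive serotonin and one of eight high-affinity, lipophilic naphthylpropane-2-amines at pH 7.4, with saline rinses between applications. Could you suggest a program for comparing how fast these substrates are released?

Program a direct change from substrate into 100 µM cocaine, and verify that it is complete at the cell within 100 ms. These amines can rebind during a saline rinse, so ranking rinse decays could show release differences that do not exist.

Not every lab sees the same behavior, so start with a pilot plate. Apply each substrate, serotonin included, near saturation and tenfold higher, pairing saline endings with cocaine endings. A tail found only in saline indicates rebinding.

Where you see a downturn or rebound, add wells at external pH 5.5, substituting 10 mM MES for 10 mM HEPES and leaving the internal solution at pH 7.2. Adopt this if the curves improve and serotonin's response survives. Km can roughly double, and cocaine remains necessary.

Fit single exponentials, giving most weight to the lower concentration, where decay in acid and cocaine can match serotonin's. Export a match as a lower limit on the inward-facing off-rate, alongside the ionic conditions. For any persistent tail, reduce concentration and pH and recheck blocker delivery before calling that compound slow.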